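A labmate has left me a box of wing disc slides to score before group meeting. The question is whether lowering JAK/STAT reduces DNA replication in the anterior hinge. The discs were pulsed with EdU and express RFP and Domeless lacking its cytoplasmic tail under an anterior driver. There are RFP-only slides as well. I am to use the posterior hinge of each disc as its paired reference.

Can I trust the posterior? I would not with stat92E or dome RNAi, which lifts the pathway's restraint on Unpaired expression and lets extra ligand overstimulate neighbours, even changing their fate. These discs express the tailless receptor, though, which traps Unpaired while blocking signalling. That source of trouble is absent, so I will keep the paired design. I will count the EdU-positive fraction in each half of the hinge, divide anterior by posterior, and compare those ratios with the RFP-only discs.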